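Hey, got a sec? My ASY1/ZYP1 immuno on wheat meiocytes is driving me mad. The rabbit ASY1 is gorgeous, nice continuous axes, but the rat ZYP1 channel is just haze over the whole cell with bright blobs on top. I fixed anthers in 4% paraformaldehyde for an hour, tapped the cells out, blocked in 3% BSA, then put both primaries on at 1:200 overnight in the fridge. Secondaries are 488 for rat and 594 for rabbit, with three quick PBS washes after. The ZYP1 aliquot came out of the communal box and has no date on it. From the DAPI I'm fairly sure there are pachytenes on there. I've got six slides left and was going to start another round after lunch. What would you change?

I'd replace that ZYP1 aliquot first. Haze with blobs suggests degraded, aggregated antibody, and your lovely ASY1 says the prep is basically sound. The next suspects are the anti-rat secondary and those quick washes.

1. Get a dated aliquot that has worked recently. Spin it and the secondaries at top speed for 10 minutes in the cold, and pipette from the top.
2. Use fresh, filtered BSA, and wash three times for 10 minutes in PBS with 0.1% Triton after both antibody steps. Don't let the slides dry.
3. Use just three slides today, keeping ASY1 on all of them: new ZYP1 at 1:200, old ZYP1 spun at 1:200, and no ZYP1. If there's no new aliquot, try the old one at 1:500 instead.

If only the old aliquot looks bad, bin it. If the slide without ZYP1 is also dirty, try another cross-adsorbed anti-rat, ideally far-red, which also avoids green autofluorescence. If you get clean backgrounds but no threads on confirmed pachytenes, fix fresh anthers for 15 to 30 minutes, as an hour may mask the epitope.

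Before lunch, recheck your staging. ASY1 fades where chromosomes synapse, so bright, continuous axes everywhere suggest leptotene or early zygotene, when ZYP1 can really be just foci and aggregates. Look for thick threads with weak, patchy ASY1, and take slightly longer anthers if there are none.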